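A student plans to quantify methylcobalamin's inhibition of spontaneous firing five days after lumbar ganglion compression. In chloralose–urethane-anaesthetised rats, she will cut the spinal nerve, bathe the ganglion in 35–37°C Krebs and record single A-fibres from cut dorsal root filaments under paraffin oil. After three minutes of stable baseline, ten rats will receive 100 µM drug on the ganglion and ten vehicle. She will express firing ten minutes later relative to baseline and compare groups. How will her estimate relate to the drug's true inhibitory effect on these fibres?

An exposed ganglion or cut filament can deteriorate, so a fall from baseline alone could overstate inhibition. Here, however, the vehicle group undergoes the same surgery, solution change and wait. Rundown would have to differ systematically between groups to mimic a drug effect, or be severe enough to leave little firing to inhibit. Neither is likely over ten minutes in a warm, oil-protected preparation with a stable baseline. Checking spike shape will help distinguish a lost unit from a silenced one.

Methylcobalamin is also light-sensitive, and prolonged exposure to a dissecting lamp could degrade it. Fresh, shielded solution and dim lighting during application should keep this loss small.

Her comparison should therefore give an approximately unbiased estimate of inhibition by 100 µM applied drug at ten minutes in spontaneously active A-fibres. Cutting the spinal nerve and dorsal root filaments largely isolates the ganglion as the source. She should express the effect relative to vehicle: if firing falls to 50% of baseline with drug and 90% with vehicle, inhibition is 1 − 50/90, or about 44%.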